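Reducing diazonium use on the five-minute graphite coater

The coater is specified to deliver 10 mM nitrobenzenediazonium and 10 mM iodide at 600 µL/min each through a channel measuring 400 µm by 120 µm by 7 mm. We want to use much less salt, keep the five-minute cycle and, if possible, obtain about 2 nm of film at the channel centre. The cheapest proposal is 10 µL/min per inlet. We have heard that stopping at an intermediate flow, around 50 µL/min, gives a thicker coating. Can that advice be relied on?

It can for this channel, surface and pair of solutions. Dropping all the way to 10 µL/min gives a monolayer of about 1 nm in five minutes, as does 600. At 50 µL/min, the centre reaches about 2 nm. The advantage over both extremes is dependable, although a neighbouring setting might do slightly better. The shortfall at slow flow probably comes from byproduct iodine collecting and destroying aryl radicals.

1. Set both inlets to 50 µL/min, for about 0.2 seconds of residence. Each cycle then uses 2.5 µmol of diazonium instead of 30. Going to 10 µL/min would save just 2 µmol more and halve the thickness.

2. Run for the full five minutes. If a job needs more film, extend the time at this flow. Allow about two hours for 3 nm, because growth slows after the first layer.

3. Check on the centreline, halfway along. Thickness rises and then falls down the channel and is lowest on the iodide side, so readings from different positions are not comparable.

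4. Measure by atomic force microscopy (AFM) across a scratch to bare graphite. The Raman D/G ratio barely responds to differences in thickness and could pass a thin coating.

5. Schedule jobs needing continuous coverage separately, at 10 µL/min for an hour. This uses 6 µmol and gives a dense film of about 2 nm with no holes visible by AFM. An hour at 50 µL/min still leaves holes tens of nanometres wide.

6. Recheck after changing the salt, concentration, surface or channel, since the best flow may shift. Make duplicate five-minute runs at 10, 50 and 200 µL/min, and measure thickness and holes. Accept a winner only if its lead exceeds the spread between duplicates, and otherwise select on coverage and consumption.

For routine production on the present coater, adopt 50 µL/min per inlet for five minutes.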